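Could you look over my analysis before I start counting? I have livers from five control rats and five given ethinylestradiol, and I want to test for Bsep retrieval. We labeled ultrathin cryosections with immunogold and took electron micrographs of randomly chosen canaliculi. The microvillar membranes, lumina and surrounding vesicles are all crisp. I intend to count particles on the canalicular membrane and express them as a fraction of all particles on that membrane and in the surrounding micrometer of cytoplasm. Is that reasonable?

Yes, go ahead. Canalicular fractions become troublesome in thin confocal sections, where individual microvilli are unresolved and weak central fluorescence could reflect either open lumen or depleted membrane. There I would compare signal at the tight junctions with adjacent cytoplasm. Your micrographs show the membrane itself, so you can tell an unlabeled microvillus from an empty space.

Here is how I would proceed.

1. Code the images so that the counter does not know the treatment.
2. Fix a distance within which a particle counts as membrane-associated, based on the size of your antibody and gold complex.
3. Trace all canalicular membrane, including microvilli in the middle of the lumen, and count its particles.
4. Count the remaining particles in your cytoplasmic band, and calculate membrane/(membrane + cytoplasm).
5. Pool counts within each rat and compare the groups with five values apiece.

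Check background labeling on a negative control. Also report particles per micrometer of traced membrane, since cholestasis can reduce microvilli. A smaller membrane fraction, together with more gold on vesicles, would support retrieval.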